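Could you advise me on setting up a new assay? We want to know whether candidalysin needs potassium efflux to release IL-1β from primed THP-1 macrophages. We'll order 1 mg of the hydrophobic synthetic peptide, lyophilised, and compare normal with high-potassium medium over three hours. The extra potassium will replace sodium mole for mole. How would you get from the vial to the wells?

Osmotic stress would be the obvious objection, but your sodium substitution takes care of it.

The step to think about is the first wetting of a powder that has little affinity for water. Solids left at that stage can survive every dilution, reducing the useful dose and setting off phagocytes through pathways of their own.

The customary water stock of candidalysin can be mainly microparticles. It is less potent, and its IL-1β can depend on NLRP3 and potassium efflux, probably because the particles are engulfed. High potassium could then give you a convincing "yes" that doesn't apply to dissolved peptide. Experience differs among labs, so verify your own material.

Add neat DMSO directly to the powder to reach 1 mM, which takes 302 µL if that milligram is net peptide. Prepare 100× doses in DMSO, dilute 1:50 in each serum-free medium, and mix equally with the medium in the wells. Confirm that 1% DMSO is tolerated, and include it in controls. Pilot 0.1–10 µM and work on the ascending part, likely at 1 µM or under. Look at both media's dilutions at 200× beside vehicle, and interpret the potassium result only if neither contains microparticles.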